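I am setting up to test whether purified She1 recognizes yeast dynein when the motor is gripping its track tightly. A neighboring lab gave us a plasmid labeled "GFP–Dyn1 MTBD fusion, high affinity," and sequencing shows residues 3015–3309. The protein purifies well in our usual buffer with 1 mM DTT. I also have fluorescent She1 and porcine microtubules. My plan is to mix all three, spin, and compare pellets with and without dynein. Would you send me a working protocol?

The usual approach is to trust the plasmid label and read the pellet, but your plasmid encodes the wrong state. A fusion of 3015–3309 behaves as the weak 89:82 stalk register, just four residues away from 85:82. It binds microtubules less tightly and can partly hide a partner interaction. Replacing it matters more than anything else below.

1. Build a graft in the established mouse seryl-tRNA synthetase (SRS) fusion vector. The insert should encode 23 residues of SRS's outgoing helix, Dyn1 3097–3220, and 29 residues of its return helix. Add no flexible linkers. The SalI and HindIII sites and an N-terminal GFP can stay.

2. To test stalk contacts, also make 3019–3309 with K3077C and A3250C, and oxidize the pair to a disulfide. Leave DTT out of this protein's buffers, because full strong binding depends on the bond.

3. Express at 16 °C and purify at pH 8.0, which lets you reach higher concentrations than pH 7.2.

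4. Measure microtubule binding without She1. Keep polymerized tubulin, T, in excess and fit fraction bound = Bmax × T/(Kd + T). Expect a graft Kd around 1 µM and roughly ninefold weaker binding from your current protein. That ratio rests on little evidence, so measure both.

5. Stop She1 from pelleting through its own binding to tubulin's tails. Digest the microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C, and confirm that She1 alone no longer binds. Dynein still will.

6. Hold She1 constant and titrate each fusion, including a kinesin motor domain on SRS as a scaffold control. Plot recruited She1 against microtubule-bound fusion, since equal inputs give unequal occupancy. Validate the pelleting against fluorescence microscopy, where this readout was established.

7. Confirm any preference with the whole motor domain. A partner favoring strong binding should bind better without nucleotide than with ATP plus vanadate.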